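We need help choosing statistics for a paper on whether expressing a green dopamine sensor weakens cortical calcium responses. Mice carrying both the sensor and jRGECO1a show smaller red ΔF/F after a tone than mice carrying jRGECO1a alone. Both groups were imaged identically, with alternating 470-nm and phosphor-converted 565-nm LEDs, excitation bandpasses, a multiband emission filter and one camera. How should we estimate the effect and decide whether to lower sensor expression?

Only your group with smaller responses contains a green fluorophore, and your emission filter passes green light during red frames. That matters because a phosphor-converted 565-nm LED has a side peak near 425 nm that can get past its bandpass. Violet excitation of the dopamine sensor would add baseline fluorescence in that group alone. A steady green contribution G on a red baseline F multiplies the true ΔF/F by F/(F + G), so healthy neurons could look impaired. Identical acquisition settings do not cancel this bias.

Hold the statistics until you have tested the optics, because the amount of leakage cannot be assumed. Inspect the bandpass's violet transmission, then insert a 450-nm longpass between the 565-nm LED and the animal. Record a mouse carrying only the dopamine sensor both ways at fixed settings. If the longpass removes more signal than its passband loss accounts for, image both groups again with it in place.

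Estimate the group difference from clean recordings, treating each mouse as one independent unit. Consider lowering expression only if the difference persists.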